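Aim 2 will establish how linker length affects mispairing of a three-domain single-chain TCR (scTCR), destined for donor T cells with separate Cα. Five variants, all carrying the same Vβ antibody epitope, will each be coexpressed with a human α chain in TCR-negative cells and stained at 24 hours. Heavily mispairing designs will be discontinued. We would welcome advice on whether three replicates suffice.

Review: Unequal detection is the obvious concern, but the variants share their epitope. What troubles me is that an unwanted association is measured with its rivals removed. Weak partners then fill places they would ordinarily lose, and repetition only makes the overestimate more precise. Here there is no β to take up α and no Cα to occupy the scTCR. All five linkers may look bad, and a usable one could be discontinued.

Change the comparison before fixing the replicate number. Add a nonparental full-length β from a different Vβ family, which can lower the signal about fivefold. Express the remaining Vβ staining relative to scTCR plus Cα, subtracting scTCR alone from both. This index has no validated cutoff, so pilot its variation and size the experiment from that.

Budget also for a CDR3α-silenced copy of each variant, verified as surface-positive and multimer-negative with Cα. Binding restored by parental α measures Vα replacement. Discontinue a linker only for mispairing that persists against β and Cα.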